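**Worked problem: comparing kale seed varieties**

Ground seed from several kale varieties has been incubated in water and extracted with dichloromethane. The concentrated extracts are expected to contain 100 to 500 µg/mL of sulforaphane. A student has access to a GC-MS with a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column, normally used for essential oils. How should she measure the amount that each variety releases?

Where a breakdown product appears in a chromatogram depends on where it was formed. Heat turns sulforaphane into 3-butenyl isothiocyanate. Molecules formed at injection start together and give a sharp, early peak, whereas those formed during separation smear into a hump leading up to sulforaphane. Cooling the inlet while borrowing the essential oil ramp can therefore shrink the early peak and leave a substantial loss unnoticed.

The oven program matters most. With helium at 1.5 mL/min, she should start with 1 minute at 60 °C, rise at 10 °C/min to 150 °C, and stay there for 14 minutes, or longer if sulforaphane is still eluting. A bakeout at 280 °C follows. A 225 °C inlet with a 20:1 split and a 270 °C transfer line are acceptable because passage through them is quick.

Before calibrating, she should follow m/z 113 throughout a run of pure standard, since kale can yield this product naturally. The evidence for column breakdown is qualitative, and short columns may suffer less. Any quicker program must match the hold in both baseline and response relative to an internal standard.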